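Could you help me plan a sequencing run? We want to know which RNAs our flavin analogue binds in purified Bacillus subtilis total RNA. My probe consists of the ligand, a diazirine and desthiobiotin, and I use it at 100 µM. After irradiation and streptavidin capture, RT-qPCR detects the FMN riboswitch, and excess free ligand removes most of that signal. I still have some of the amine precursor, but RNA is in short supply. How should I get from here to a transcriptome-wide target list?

What catches my eye is that desthiobiotin is already on your probe when the lamp comes on. The tag or its linker appears to bind RNA weakly, and crosslinking preserves those contacts. The resulting background can conceal your riboswitch in sequencing. Your competition result cannot exclude this, because it says nothing about what else was captured.

Attach the tag after irradiation. Expect to lose about half your material, and accept that even with scarce RNA.

1. Acylate your diazirine-bearing amine precursor with 4-pentynoic acid NHS ester. Make a matching diazirine-alkyne control without the ligand.
2. Reserve an input aliquot. Incubate each probe with 5–10 µg of refolded RNA for 30 minutes, irradiate at 365 nm for 15 minutes and ethanol-precipitate.
3. Click with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for one hour at 37 °C, then reprecipitate.
4. Denature and bind to streptavidin beads for one hour. Wash twice each with 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer.
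5. Elute for five minutes at 95 °C in 95% formamide with 10 mM EDTA, and column-purify.
6. Titrate over 10–100 µM, assaying the riboswitch and two unrelated transcripts by RT-qPCR. With reserved input fraction f, percent input = 100 × f × 2^(Ct_input − Ct_pulldown). Choose the best ratio of target to unrelated recovery. The control should capture almost nothing, and free ligand should lower only the target.
7. Sequence triplicates against the ligand-free control. Deplete rRNA if you need good messenger coverage. True enrichment may be under twofold, so begin with log₂ fold change above 0.5 and adjusted p below 0.05, then validate by competition.

This advice rests on a single ligand–riboswitch pair. If you must keep your present probe, first show that its tagged, ligand-free counterpart captures little RNA at 100 µM.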